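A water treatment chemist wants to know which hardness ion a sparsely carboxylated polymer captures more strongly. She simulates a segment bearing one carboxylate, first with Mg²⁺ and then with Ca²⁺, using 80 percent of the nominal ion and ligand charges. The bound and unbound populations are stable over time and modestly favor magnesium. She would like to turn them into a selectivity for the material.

Both ions share one charge factor, although oxygen-bound calcium apparently keeps more charge. Direct ion–ligand attraction varies as that factor squared, so excessive scaling depletes calcium's bound population.

Each calculated free energy equals the true value plus an error, e. Subtracting gives ΔΔG(calculated) = ΔΔG(true) + e(Mg) − e(Ca). At 0.8, magnesium's error can be small while calcium's is around +3 kJ/mol, falsely favoring magnesium.

Therefore, reduce each error separately by matching experimental acetate affinities, starting from 0.80 for the magnesium system and a provisional 0.85 for calcium's. Then recompute the polymer's selectivity and judge it against acetate's.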